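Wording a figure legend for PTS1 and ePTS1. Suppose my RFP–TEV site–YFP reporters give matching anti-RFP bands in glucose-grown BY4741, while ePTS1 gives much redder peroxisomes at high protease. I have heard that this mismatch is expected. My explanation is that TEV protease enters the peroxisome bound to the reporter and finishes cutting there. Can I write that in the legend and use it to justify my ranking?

Offer it only as a possibility. The mismatch itself is real: these tags look alike on blots, while imaging separates them about tenfold under strong protease expression. Cutting inside peroxisomes is unproven, and poor blot sensitivity could also account for the matching bands. Your ranking needs neither explanation, because Pex5p binding and VioE sequestration independently support the order seen in images. Divide mean peroxisomal by mean cytosolic RFP brightness for each tag at the same high protease level. Base the ranking on that ratio, and write that the blot did not distinguish the tags.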